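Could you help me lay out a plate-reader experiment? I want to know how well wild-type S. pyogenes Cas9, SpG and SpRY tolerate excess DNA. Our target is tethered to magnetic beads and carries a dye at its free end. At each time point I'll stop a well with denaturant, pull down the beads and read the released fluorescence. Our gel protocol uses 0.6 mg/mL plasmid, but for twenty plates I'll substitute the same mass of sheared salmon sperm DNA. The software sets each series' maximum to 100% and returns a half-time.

Run a pilot plate before committing to that substitution, and turn off the automatic scaling. In solution, SpG and SpRY cleave slowly with 0.6 mg/mL plasmid, but the same amount of salmon DNA leaves no detectable product. Wild-type has a similar fast rate in both, yet can finish with only about a fifth of the target cut in salmon DNA. Your software would call that 100% and might fit noise for the variants. Tethered targets and your particular DNA could change the size of the gap, so measure it on the beads.

First, establish an absolute scale. Use enzyme-free wells for the blank and wells fully digested with a nonspecific nuclease for the total, preparing both in every background. Calculate the cleaved fraction as (sample − blank)/(total − blank).

Second, make the comparison that matters most. Give each guide-loaded enzyme no competitor, plasmid or the salmon stock intended for the screen, with both DNAs at 0.6 mg/mL. Stop wells at approximately 1 minute, 10 minutes and 2 hours, and inspect both the early rise and the final level.

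Third, if the DNAs behave differently or any series stays at baseline, my first attempt at a fix would be to lower the doses, leaving the incubation alone. Give each DNA its own block of wells at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. See whether some dose lifts all three enzymes clearly above the blank. It need not be the same dose for both DNAs.

Fourth, sample densely for up to 2 hours at the chosen dose. Fit a sum of two rising exponentials, each of the form A(1 − exp(−kt)), with every A free. Use just one if the data cannot define the second. Export amplitudes and rates with the competitor's identity and concentration.

Fill the twenty plates once the pilot identifies a salmon DNA dose at which all three enzymes are measurable. If it finds none, make the extra plasmid.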